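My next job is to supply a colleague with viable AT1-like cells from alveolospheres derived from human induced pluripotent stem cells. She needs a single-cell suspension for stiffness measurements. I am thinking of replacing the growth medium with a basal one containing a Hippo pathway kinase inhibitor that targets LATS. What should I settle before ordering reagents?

The medium comes first. Adult human organoids turn on AGER with a LATS inhibitor even when the Wnt activator and growth factors stay, and removing those costs growth. My bet is that these alveolospheres will behave likewise, which I can check by staining a spare dome. I should warn her to expect a mixture, since adult cultures yield mostly transitional cells. I suspect digestion will drag in either medium, perhaps for half an hour, so I will watch it. I'll try inhibitor in complete medium and count live AGER-positive cells before promising her any.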